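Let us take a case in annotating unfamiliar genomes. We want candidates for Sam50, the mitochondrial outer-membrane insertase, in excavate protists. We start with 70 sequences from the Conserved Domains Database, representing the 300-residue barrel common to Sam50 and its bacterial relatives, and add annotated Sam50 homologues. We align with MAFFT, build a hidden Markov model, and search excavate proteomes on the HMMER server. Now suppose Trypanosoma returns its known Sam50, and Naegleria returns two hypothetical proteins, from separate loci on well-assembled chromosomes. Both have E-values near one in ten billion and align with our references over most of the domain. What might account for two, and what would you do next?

Consider what either protein would experience if it were Sam50. It would be made in the cytosol, pass through the outer-membrane translocase, be escorted by small Tim chaperones, and be inserted by existing Sam50. Nothing on that route restricts a cell to one version, so a duplicated gene could readily persist.

Porin and Tom40 travel the same way, and you might wonder whether your model simply recognises their alternating barrel residues. That resemblance usually gives weak or patchy matches, however. To explain your hits, it would have to yield E-values near one in ten billion across most of the domain, which is unlikely. Recovering the known Trypanosoma protein also shows that the model works at this evolutionary distance.

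Your model does recognise bacterial BamA, and Naegleria eats bacteria. However, residence on well-assembled chromosomes argues strongly against contamination, just as separate loci argue against alleles or a split gene. Horizontal acquisition remains possible but is less economical than duplication, and Naegleria has no plastid to supply another family member.

You most likely have two Sam50 paralogues, either redundant or partly specialised, and both deserve candidate status. I would run reciprocal searches, then build a tree with Sam50, bacterial Omp85 proteins and other heterolobosean sequences to confirm their origin and date the duplication. Check each for a predicted sixteen-stranded barrel, an N-terminal POTRA domain, a C-terminal β-signal and evidence of expression. Mitochondrial localisation with specific antibodies or N-terminal tags would then begin to test function.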